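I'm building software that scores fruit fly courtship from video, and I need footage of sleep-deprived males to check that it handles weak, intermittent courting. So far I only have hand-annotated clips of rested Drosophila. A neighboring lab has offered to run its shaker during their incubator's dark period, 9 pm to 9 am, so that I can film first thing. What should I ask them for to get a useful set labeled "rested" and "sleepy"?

Ask them to keep it running until 1 pm. Males shaken only from 9 pm to 9 am generally court much like rested ones, so your two sets could look alike even with perfect software. Twelve hours from 1 am to 1 pm does lower courtship, but sixteen hours is the choice for a strong deficit. Have the shaker on for about 15 seconds of every minute.

To justify the label "sleepy," request a further batch shaken from 5 am to 1 pm for 30 seconds of every minute. A quarter of sixteen hours equals half of eight, so both batches get the same jostling and stop together. Much livelier courtship in the eight-hour batch suggests that the weak courting reflects prolonged sleep loss. If both do badly, mechanical stress remains a possible cause.

Record ten-minute clips at about 1:30 pm, including fresh rested controls. The sixteen-hour males should be slow but still walking. This guidance rests on one strain courting decapitated virgin females in small chambers, so hand-score a trial batch before filming everything.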